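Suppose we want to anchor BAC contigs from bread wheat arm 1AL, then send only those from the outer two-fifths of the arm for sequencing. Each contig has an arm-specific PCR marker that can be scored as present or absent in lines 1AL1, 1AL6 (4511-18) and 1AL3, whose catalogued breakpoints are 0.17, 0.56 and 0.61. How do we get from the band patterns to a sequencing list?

A band appears whenever the primers find their target anywhere in a line's genome. Position enters only through an assumption: a line broken at fraction length b keeps everything below b and nothing above it. If so, a marker at x amplifies exactly when x < b.

It follows that for b₁ < b₂, everything lost from line 2 must also be lost from line 1. Thus 1AL6 should lack whatever 1AL3 lacks. In fact it retains some markers from 0.61–1.00, for reasons still unproven. Its bands therefore cannot imply x < 0.56, and rejecting contigs on that basis would discard some you want.

Test the nesting in your stocks with about ten linkage-mapped markers, chiefly distal, including euploid, arm-lacking and template quality controls. Then apply the inequality to 1AL1 and 1AL3 alone:

- Bands in both give x < 0.17.
- A band only in 1AL3 gives 0.17 < x < 0.61.
- No band in either gives x > 0.61.

Sequence the contigs in the third class, including those that amplify in 1AL6.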